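Dear student,

Detergent extraction is meant to reveal whether the meshwork lining a worm's nuclei has loosened for meiosis. Mutants missing a few phosphorylation sites pass this test although imaging shows a defect, possibly because the remaining sites suffice for extraction.

Similarly, hybrid male flies carrying a chromosome segment from another species can still reject that species' females completely, despite a shifted preference. Redundant cues probably sustain the refusal. Both tests give a full response from a weakened system. Now to your plan.

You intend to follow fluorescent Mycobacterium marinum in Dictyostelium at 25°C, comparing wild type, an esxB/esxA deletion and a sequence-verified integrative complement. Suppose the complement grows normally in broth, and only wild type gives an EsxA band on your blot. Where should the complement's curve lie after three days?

You are forecasting an outcome from its input, and the outcome may need very little. Scarce EsxA could sustain growth much as leftover phosphorylation or remaining cues seem to sustain those responses. Predicting a mutant-like curve could therefore miss nearly the entire rescue.

Provisionally, expect growth near wild type. Such a complement can achieve it without detectable EsxA, probably because trace amounts suffice, though evidence is limited and the minimum unknown. Keep the clone, check that starting loads match, and compare fold growth across at least three independent infections. Report the blot separately, as a description of expression.

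With best wishes,
Your mentor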